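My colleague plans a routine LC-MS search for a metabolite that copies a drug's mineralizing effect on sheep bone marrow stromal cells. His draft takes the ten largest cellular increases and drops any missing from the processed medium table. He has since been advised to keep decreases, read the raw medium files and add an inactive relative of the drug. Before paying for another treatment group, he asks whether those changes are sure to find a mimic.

No, they are not sure to, but he should make them. The match between drug specificity and activity rests on one metabolite in cultured human preadipocytes. In those cells, a metabolite can fall inside, rise in the medium below the usual intensity threshold, and still reproduce the drug's effect when added. Both filters in his draft would reject such a compound. For sheep cells, he should assume that a falling metabolite remains a candidate until tested.

The extra group is worthwhile because it can shrink more than a dozen candidates to a few. He should choose a relative, ideally sharing the target, and confirm that it does not cause mineralization. He should then profile cells and medium at baseline and 24 hours after vehicle or either drug, using six biological replicates. After false discovery control and removal of medium ingredients and medium-only effects, he should prioritize changes in either direction unique to the active drug (Tukey test, p < 0.05).

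I recommend inspecting those candidates' raw medium peaks, then titrating them first, measuring viability and scoring mineralization against vehicle and the drug.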